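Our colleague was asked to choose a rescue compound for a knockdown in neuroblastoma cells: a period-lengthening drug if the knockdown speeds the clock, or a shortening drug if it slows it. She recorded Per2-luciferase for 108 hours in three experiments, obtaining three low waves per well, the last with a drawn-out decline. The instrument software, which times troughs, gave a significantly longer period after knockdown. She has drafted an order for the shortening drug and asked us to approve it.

The drawn-out final decline is what matters here. Three troughs provide only two intervals, so delaying the last trough by two hours adds a full hour to the period, whether or not the clock has slowed. Wells that share this shape can make the error highly significant, while rising crossings might indicate a faster clock. The choice of drug rests entirely on that sign, so the order should wait for the following reanalysis.

First, strip out spikes and the opening 12 hours, subtract a centered 24-hour running mean, and apply three-hour smoothing. Use hours 24 to 96 throughout.

Second, confirm that the controls offer a usable reference. Remove an exponential trend from each raw recording, test the circadian spectral peak against a background proportional to 1/frequency², and state the share of wells passing in each group.

Third, and most importantly, obtain five separate periods per well. Fit y = A·exp(−kt)·cos(2πt/τ + φ), and calculate the average gaps between peaks, between troughs, between rising mean-crossings and between falling mean-crossings. Plot each well's coefficient of variation across the five (standard deviation over mean) by group. As an informal guide, 10% means more than two hours of disagreement.

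Fourth, test knockdown against control for each estimator with 10,000 permutations, exchanging labels only within experiments, and apply Bonferroni correction. Show all five differences.

If all indicate lengthening, approve the order and quote the range, even if some are not significant. If only the troughs show it, the premise of the rescue is tentative. If significant differences run both ways, the effect is unresolved and these data justify neither drug. Averaging or picking a favorite will not settle it, because no estimator has been shown to be the most accurate. How widespread these conflicts are is unknown, and a longer recording or another clock reporter is the way to check.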